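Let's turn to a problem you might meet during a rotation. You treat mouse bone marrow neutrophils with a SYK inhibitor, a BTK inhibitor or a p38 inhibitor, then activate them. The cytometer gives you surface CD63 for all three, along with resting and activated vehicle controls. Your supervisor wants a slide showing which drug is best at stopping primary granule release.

These drugs hit different signaling steps, and CD63 needn't report each equally well. Other vesicles carry it, so about half the signal may remain with cargo release abolished. The evidence is slim, so test your own drugs by assaying supernatant myeloperoxidase alongside CD63.

Include a resting well for each drug, because disrupting kinases can lower CD63 before activation. Subtract each resting value from its activated partner, divide by the vehicle's increase, and subtract that fraction from one. That's your inhibition. Exclude toxic drugs, average at least three experiments, and let myeloperoxidase decide the order.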